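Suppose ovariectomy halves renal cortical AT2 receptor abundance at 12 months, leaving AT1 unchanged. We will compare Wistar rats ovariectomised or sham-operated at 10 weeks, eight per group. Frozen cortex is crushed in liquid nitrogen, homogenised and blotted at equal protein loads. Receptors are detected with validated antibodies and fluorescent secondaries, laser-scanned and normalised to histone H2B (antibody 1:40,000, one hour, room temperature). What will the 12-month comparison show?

The ovariectomised rats will show an AT2/H2B ratio roughly half that of the shams, while AT1/H2B will be similar in both groups. The AT1-to-AT2 ratio will therefore roughly double.

Fluorescent detection is proportional to protein over a wide range, so halving the receptor should halve its band intensity. With eight rats per group, a twofold difference should stand out from ordinary animal and blot variation.

Could H2B itself shift and distort the comparison? To conceal the AT2 decrease, it would have to fall by about half per microgram of cortical protein after ovariectomy. Core histone content is tied closely to DNA content, so that would require a drastic change in the number of nuclei relative to protein, far beyond what ovariectomy should cause. Both groups are female and the same age, and whole cortex is homogenised identically, so age, sex and extraction affect them alike. H2B will simply correct small differences in loading and transfer.

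With sham values set to 1.0, expect about 0.5 for AT2 and 1.0 for AT1.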